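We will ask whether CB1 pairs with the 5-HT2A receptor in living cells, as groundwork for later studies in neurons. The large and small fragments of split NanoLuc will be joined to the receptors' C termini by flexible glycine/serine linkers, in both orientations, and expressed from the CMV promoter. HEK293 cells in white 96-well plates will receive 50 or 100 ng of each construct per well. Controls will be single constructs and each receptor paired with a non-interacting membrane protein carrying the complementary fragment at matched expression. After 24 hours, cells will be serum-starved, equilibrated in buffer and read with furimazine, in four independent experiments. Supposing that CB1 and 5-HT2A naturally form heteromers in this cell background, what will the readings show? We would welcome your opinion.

Let's follow a receptor through its day. It is made in the endoplasmic reticulum, with its luciferase fragment facing the cytoplasm, and over 24 hours many copies travel to the surface. Under CMV it has plenty of neighbours, so we should ask whether chance collisions could give as much light as true pairing. The fragments bind each other weakly and reversibly, and our non-interacting partner experiences the same crowding at matched expression. Collisions would have to dominate complementation to hide a real heteromer. We expect some background, especially at 100 ng, but probably not that much.

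Meanwhile, our receptor is sitting in serum, which can contain serotonin, and CB1 also cycles into endosomes constitutively. Could the pair be gone by reading time? We would need most complexes to separate or be degraded. Starvation removes the serum stimulus while synthesis and recycling continue, and furimazine enters cells, so even an internalised pair can still shine.

Next the cell has its medium replaced with buffer and may cool on its way to the reader. HEK293 cells tolerate this well with gentle handling. Temperature changes the enzyme's rate, but equilibration makes that similar across wells, and nothing here should dismantle the heteromer. When substrate arrives, we are looking at living cells close to their resting state.

So we expect CB1 plus 5-HT2A to give luminescence clearly above both the single constructs and the matched non-interacting pairs. Single constructs should sit near background, with the control pairs somewhat higher. Both orientations will probably work, though with unequal brightness because the tails differ. The 100 ng wells should generally be brighter, while 50 ng may give the better ratio over control. That pattern would support specific association in living HEK293 cells and justify testing it at native levels in neurons.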